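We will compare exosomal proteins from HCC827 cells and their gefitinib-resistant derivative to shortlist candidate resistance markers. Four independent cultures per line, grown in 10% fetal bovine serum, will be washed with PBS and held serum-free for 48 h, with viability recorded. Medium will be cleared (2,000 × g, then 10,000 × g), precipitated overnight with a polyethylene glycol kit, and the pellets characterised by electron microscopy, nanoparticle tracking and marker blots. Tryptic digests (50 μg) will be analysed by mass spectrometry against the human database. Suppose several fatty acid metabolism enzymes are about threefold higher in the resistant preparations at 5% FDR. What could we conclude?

The mass spectrometer measures peptides from everything in the pellet, as a share of a fixed 50 μg, so the question is what else could raise these enzymes threefold.

Polyethylene glycol does precipitate lipoproteins and residual serum proteins, and conserved bovine peptides can match human entries. However, washing and serum-free collection remove most serum, and lipoproteins carry mainly apolipoproteins, with little intracellular metabolic enzyme. Contamination could also dilute one line's protein more than the other's, but a threefold effect would require, for example, two-thirds of the parental digest to be contaminant and almost none of the resistant digest. That is unlikely with identical handling, and it would shift nearly all human proteins together, including vesicle markers.

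Leakage from dying cells is a more credible source, since large enzyme complexes can survive clearing and then precipitate. It would require substantially more death in the resistant cultures, which should appear in the viability records and as a broad rise in cytosolic and organelle proteins. Nothing given suggests this. Without a real difference between the lines, shared co-precipitation should give ratios near one.

With comparable viability and particle characterisation, the conclusion is that these enzymes are about threefold more abundant in the resistant line's exosome-enriched preparations and belong on the candidate marker shortlist. Whether they reside inside vesicles, contribute to resistance or generalise beyond this pair of lines is a matter for follow-up, beginning with size-exclusion purification and protease protection.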